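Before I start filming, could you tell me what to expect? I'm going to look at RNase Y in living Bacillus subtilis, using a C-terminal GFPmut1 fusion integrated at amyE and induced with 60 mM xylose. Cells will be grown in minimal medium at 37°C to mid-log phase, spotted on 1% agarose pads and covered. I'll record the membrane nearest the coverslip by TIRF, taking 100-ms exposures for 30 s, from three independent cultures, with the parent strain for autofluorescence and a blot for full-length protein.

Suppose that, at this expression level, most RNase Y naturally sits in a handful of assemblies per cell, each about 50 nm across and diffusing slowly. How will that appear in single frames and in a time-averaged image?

The optics set most of what you'll see. A 50 nm assembly is well below the resolution limit, so it will appear about 250 nm wide. TIRF also lights only roughly the nearest quarter to third of the membrane, so you'll catch only some of each cell's assemblies at once.

If the films misled you despite a clean blot and a dark parent strain, I'd first suspect the tag, since neither control detects GFP sticking to itself. GFPmut1 can dimerise weakly, and confinement on a membrane encourages that. To change the picture, though, it would have to merge or immobilise assemblies that already exist naturally. Its weak, short-lived pairing is more likely to stabilise them slightly, particularly as most of the protein is already clustered. An A206K version would settle this if you later need exact sizes or counts.

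The other step those controls can't see is time under the coverslip. Bacillus is sensitive to oxygen depletion, which can lower its membrane potential and rearrange membrane proteins. That is a concern for crowded pads left standing, but should be minor for sparse cells filmed within a few minutes.

For movement, take an illustrative diffusion coefficient of 0.01 µm²/s. An assembly then travels roughly 60 nm during one exposure, too little to blur it much, but roughly 1 µm over 30 seconds, comparable to the cell's width.

In single frames, you should therefore see distinct, diffraction-limited spots on a faint background, typically one to three per cell and sometimes none, wandering into and out of view. In the time average, they should smear into a much smoother glow along the illuminated strip of membrane. Some patchiness will remain because there are few assemblies and bleaching favours the early frames. That smoother average is entirely consistent with clustered RNase Y.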